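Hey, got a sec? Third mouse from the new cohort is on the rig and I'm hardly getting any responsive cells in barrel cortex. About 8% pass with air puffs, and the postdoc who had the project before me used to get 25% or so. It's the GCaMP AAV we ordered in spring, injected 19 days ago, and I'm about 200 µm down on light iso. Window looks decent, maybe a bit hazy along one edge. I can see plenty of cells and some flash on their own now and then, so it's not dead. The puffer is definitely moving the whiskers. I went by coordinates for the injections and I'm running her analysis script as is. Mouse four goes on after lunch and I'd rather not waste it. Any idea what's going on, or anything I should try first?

My best bet is that you're off the barrels you're puffing, since coordinates can easily miss. Before mouse four, puff while imaging at low zoom or widefield, then go to the hotspot. If it lies outside your expression, try other whiskers and target future injections with intrinsic imaging.

Next is anaesthesia, which strongly suppresses responses. Aim for 0.5 to 0.8% iso, with the mouse at 37°C, and ask whether her 25% came from awake mice.

Also check that her script's frame rate and stimulus times match yours. Plot the whole-field average around each puff: a mistimed bump points to the script, and none suggests location or anaesthesia. Confirm you're puffing the contralateral side.

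Is your GCaMP the same variant as hers? Responsive fractions differ, and jGCaMP8f's brief peaks may miss her ΔF/F cutoff, if she used one. If you've switched, test responses statistically against baseline.

Nineteen days is slightly early, so if mouse four is dim, recover it and reimage next week.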